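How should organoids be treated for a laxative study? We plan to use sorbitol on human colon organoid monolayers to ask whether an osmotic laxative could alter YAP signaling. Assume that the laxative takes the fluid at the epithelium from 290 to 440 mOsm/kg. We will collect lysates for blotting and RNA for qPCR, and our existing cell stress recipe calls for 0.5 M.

Replace the recipe's concentration with one calculated from the gut. A severe shock needn't be an enlarged copy of a mild one. Inhibitory YAP phosphorylation increases in HEK293T cells given 0.4 M sorbitol. It decreases within 20 minutes in HeLa cells given 0.1 M, roughly the rise in the regenerating mouse colon, and this decrease requires OXSR1. Those effects come from cell lines, and even there labs disagree, so for organoids the following is a starting point with a check built in.

1. Calculate the dose. Sorbitol to add, in mM, is approximately the disturbed osmolality minus the normal one, in mOsm/kg. Here, 440 − 290 gives 150 mM, less than a third of your recipe.

2. Prepare the medium. Combine 150 µL of 1 M sorbitol made in culture medium with 850 µL of plain medium, and confirm the increase on an osmometer.

3. Standardize the monolayers. Use one organoid line, one density and one batch of medium. Serum and density alter resting YAP phosphorylation, which might itself determine which way the signal moves.

4. Find the direction. Expose parallel wells to 0, 0.1, 0.15, 0.2 and 0.4 M for 20 minutes, then blot phospho-S127 and total YAP and take their ratio. Don't presume a switch at 0.2 M, since neither that threshold nor a reversal within one line has been established.

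5. Test the output. Measure CTGF and CYR61 transcripts against untreated wells before declaring activation or inhibition. At high doses, a stronger phospho-band can coexist with nuclear YAP.

6. Confirm with the laxative. Other solutes and longer exposures may act differently, so repeat both readouts with the actual compound at the same added osmolality and for the duration you care about.

Even if 0.4 M produces the most striking blot, answer the laxative question from the wells raised by 150 mOsm/kg.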